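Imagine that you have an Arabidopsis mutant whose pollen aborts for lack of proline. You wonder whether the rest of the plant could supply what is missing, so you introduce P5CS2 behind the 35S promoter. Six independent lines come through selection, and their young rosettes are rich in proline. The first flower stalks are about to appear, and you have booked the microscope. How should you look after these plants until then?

Give them mild salt. Around flowering, this transgene can go quiet, so unstressed plants may never test your idea, and rejecting quiet lines may leave none. Watering with 100 mM sodium chloride twice a week, from the start of flowering until you finish, can restore floral proline without evidently worsening the pollen. Raise wild type, mutant and transgenics both ways, and check that salted wild-type pollen stays normal. This rests on limited evidence, so measure inflorescence proline yourself. Trust a failed rescue only when salted transgenics clearly surpass salted mutants and come near unstressed wild type.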